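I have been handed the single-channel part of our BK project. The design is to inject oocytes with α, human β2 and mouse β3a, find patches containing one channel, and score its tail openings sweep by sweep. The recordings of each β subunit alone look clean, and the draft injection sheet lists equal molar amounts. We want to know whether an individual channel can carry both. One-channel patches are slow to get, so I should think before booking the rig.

The injection sheet matters most. Recording channels individually does not change how they assemble, and an equimolar mix of these two behaves essentially like β2. I could spend weeks seeing few β3a tails and wrongly conclude that the subunits exclude each other. I cannot rely on β3a's strong expression alone, or on its inactivating two to three times faster. β2 still has something like a fourfold advantage, possibly more.

I will leave β2:α near 1:1 and rewrite the β2:β3a column as 1:4, 1:8, 1:12 and 1:24. I will make the cRNAs together and use those stocks in one oocyte batch.

Before predicting any channel counts, I need the effective β2 fraction, p = sQ2/(sQ2 + Q3), with Q2 and Q3 as my doses and one advantage s for all groups.

I can get s from inside-out macropatches. I will apply timed pulses of 0.05 mg/ml trypsin without calcium, checking between them at +160 and then −160 mV in 10 µM calcium, until digestion ends. Steady current divided by the endpoint is f. Fitting single-β controls to f = [1 − exp(−t/τ)]^n should give n near four and a β2 time constant about seven times longer.

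Using a = exp(−t/τ2) and b = exp(−t/τ3), I will fit f = [1 − pa − (1 − p)b]^4 for mixing and f = p(1 − a)^4 + (1 − p)(1 − b)^4 for segregation. Each fit covers all four groups with only s free, and I will check the residuals in each.

Then I will collect single channels near 1:8, with at least 40 sweeps apiece. If s is 4, p is one third, and the randomly mixed fraction, 1 − p^4 − (1 − p)^4, is about 80%.

Pure β3a should show immediate, reduced-conductance tail openings in over 90% of sweeps, and pure β2 in none. Intermediate frequencies would indicate coassembly, although I could not claim independence from them.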